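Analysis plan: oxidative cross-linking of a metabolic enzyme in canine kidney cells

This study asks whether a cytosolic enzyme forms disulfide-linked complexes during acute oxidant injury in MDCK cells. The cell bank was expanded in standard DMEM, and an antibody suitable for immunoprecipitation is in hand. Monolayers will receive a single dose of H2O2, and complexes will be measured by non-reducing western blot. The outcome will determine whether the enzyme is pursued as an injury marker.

A disulfide band reflects the balance between bond formation and removal at the moment thiols are blocked. Glucose fuels the NADPH supply used for removal, so testing only cells grown in high-glucose DMEM could wrongly eliminate this candidate.

Culture glucose will therefore be a planned factor. Cells will be grown at either 1 g/L or 4.5 g/L and exposed at that same concentration. A buffer exchange at dosing will not count as low-glucose culture. A pilot will choose between overnight and multiday adaptation.

Both arms will include untreated and diamide controls, early harvests and thiol blocking before lysis. The outcome will be the signal in discrete, reducible high-mass bands divided by total enzyme signal in the lane. The untreated value from the same medium will be subtracted.

An increase confined to low glucose will be reported as a glucose-dependent response. A negative call requires no increase in either arm, a working diamide control and evidence that peroxide reached the cells.

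The precedent is narrow, involving overexpressed p53 in HEK293T cells, and its mechanism is unconfirmed. The two arms will establish whether it extends to this enzyme.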